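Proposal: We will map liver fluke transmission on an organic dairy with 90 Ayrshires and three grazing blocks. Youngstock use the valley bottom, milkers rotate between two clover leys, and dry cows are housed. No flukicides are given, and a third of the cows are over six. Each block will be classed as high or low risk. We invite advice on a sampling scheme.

Review: You intend to classify places by testing animals that move between them. When evidence of infection outlasts the stay, later sites inherit the record of earlier ones. Every milker here has passed through the valley, so positive cows could put both leys wrongly in the high-risk class.

Untreated infection from the heifer years appears to keep many cows seropositive at four and older, probably through a few surviving flukes. Even a positive majority therefore cannot locate transmission.

Please obtain numerical ELISA results before turnout from second-season heifers, first-lactation cows and the oldest cows, with faecal tests on the adults. Antibodies declining with age and scarce eggs favour carryover, while sustained high levels, strong coproantigen and several shedders favour reinfection. Confirm by retesting initially negative animals at housing, keeping each group to one ley if you want separate ratings.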